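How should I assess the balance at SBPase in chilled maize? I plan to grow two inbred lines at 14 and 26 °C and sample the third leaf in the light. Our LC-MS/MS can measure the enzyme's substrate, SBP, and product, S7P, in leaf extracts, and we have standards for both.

Best answer: Ask whether everything in your readout comes from the process you are studying. A detector adds together all the sources it responds to, so a minor one can look enormous. An EEG score for slowly changing sound, for instance, may mostly reflect the listener's task of rating it.

In maize, photosynthetic SBP appears to be such a minority. Most of the peak remains unlabelled in ¹³CO₂, possibly representing inactive SBP or an indistinguishable metabolite. Even with standards, SBP:S7P can come out around six times too high, suggesting a false bottleneck.

Measure the labelled fraction for each line at each temperature, without borrowing that factor. Run an hour's ¹³CO₂ time course, measure every isotopologue and correct for natural abundance. Take f as the fraction of molecules with any label at the plateau, and report the estimate (SBP × f_SBP)/(S7P × f_S7P) alongside the uncorrected ratio.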